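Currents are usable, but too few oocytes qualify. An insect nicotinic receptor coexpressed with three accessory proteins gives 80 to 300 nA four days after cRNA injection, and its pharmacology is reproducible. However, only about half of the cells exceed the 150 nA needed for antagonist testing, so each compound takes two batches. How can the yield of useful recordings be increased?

I would first record a day or two later and at a more negative potential. Your weakest cells need only about twice the current, so modest gains should bring most over the threshold.

1. Keep cells until day 5 or 6 at 16 to 18 °C, changing the medium daily, since these receptors often accumulate slowly.
2. Hold at -80 to -100 mV if leak permits. Moving from -60 to -90 mV should add roughly 50% or more. Recheck a reference antagonist, because block can depend on voltage.
3. Split the next batch between your present mix, twice the subunit cRNA, and the present subunit dose with a third of the accessory cRNA. Excess chaperone, particularly RIC-3, can suppress expression. Compare the fraction exceeding 150 nA in about 15 cells per group.
4. If that falls short, use a vector with Xenopus globin untranslated regions, such as pGEMHE, if you don't already, and consider codon optimisation.

Meanwhile, inject twice as many oocytes per batch and screen each with one agonist pulse. Return weak but healthy cells to individual wells and retest the next day.

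Also check whether you need 150 nA. With 2 nA of noise and stable control responses, a 100 nA cell still resolves 90% inhibition, so a cutoff based on noise and rundown could recover many cells.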